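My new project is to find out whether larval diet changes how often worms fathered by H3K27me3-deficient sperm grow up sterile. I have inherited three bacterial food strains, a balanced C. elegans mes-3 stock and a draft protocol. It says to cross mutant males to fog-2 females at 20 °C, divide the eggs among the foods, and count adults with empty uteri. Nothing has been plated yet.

I need sterility to be present before I can ask whether food alters it, and this draft might produce almost none. The phenotype reportedly depends on mothers carrying both mes-3/+ and homozygous fem-2(ts), so fog-2 is an unvalidated replacement. I will use those mothers, feminize them at 24 °C, then mate them and grow the larvae at 15 °C. On standard food, even heterozygous progeny should be mostly sterile, unlike those of heterozygous control fathers. I will confirm that before varying diet. Support for the maternal requirement is thin, so a parallel fog-2 cross is worthwhile.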